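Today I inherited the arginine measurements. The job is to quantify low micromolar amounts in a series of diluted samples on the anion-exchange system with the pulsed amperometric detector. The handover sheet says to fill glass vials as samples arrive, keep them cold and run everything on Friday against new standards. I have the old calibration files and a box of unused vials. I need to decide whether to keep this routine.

My instinct is to worry about adsorption, but I should look for added signal first. Unwashed glass can give a growing peak underneath early-eluting arginine, and Friday's standards will not have aged with Monday's samples. I will inject water from glass and polypropylene, fresh and after my longest hold, and calculate the apparent arginine, b. Samples must exceed 20b to keep bias under 5%. A week might add around 2 µmol/L, though support for that number is slim, so I need my own value. Meanwhile, everything goes into polypropylene.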